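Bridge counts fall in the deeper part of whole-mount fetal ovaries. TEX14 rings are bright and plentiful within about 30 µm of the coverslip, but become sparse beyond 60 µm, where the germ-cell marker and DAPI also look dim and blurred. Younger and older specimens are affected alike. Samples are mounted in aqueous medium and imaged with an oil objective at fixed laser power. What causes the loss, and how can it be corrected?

The likeliest cause is spherical aberration from imaging with oil (refractive index 1.52) into aqueous medium (about 1.33 to 1.40), compounded by scattering in uncleared tissue. Both worsen with depth, and small rings disappear first. Because DAPI also blurs and age makes no difference, poor antibody penetration or a real biological gradient is much less likely.

To check, mount an ovary between two coverslips and image it from both sides. If the sparse region becomes bright when it faces the objective, the loss is optical. Then work through these steps:

1. Clear the tissue and match the immersion medium. For your oil lens, dehydrate stained ovaries through graded ethanol and clear in ethyl cinnamate (about 1.56) for a few hours. Test one first, since this shrinks tissue and can quench fluorescent proteins. Ce3D (about 1.50) is a good water-based alternative.
2. If you must keep the aqueous mount, use a water or silicone objective and adjust its correction collar at mid-depth. Scattering will remain, but resolution should improve.
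3. Use a #1.5 coverslip with a spacer that just accommodates the ovary, and check the working distance, which is often under 200 µm for oil lenses.
4. Once the optics are matched, ramp laser power with depth, avoiding saturation. Power alone cannot restore resolution. Set the pinhole to 1 Airy unit and z-steps to 0.3 to 0.5 µm.

If DAPI becomes sharp throughout but TEX14 remains weak centrally, penetration is also limiting. Permeabilize with 0.5 to 1% Triton X-100 and extend each antibody incubation to two or three days with rocking. If only the last planes acquired are dim, reverse the scan direction to check for bleaching.

Validate the fix by plotting bridges per germ cell against depth, which should be roughly flat. For existing stacks, count only the top 30 µm and report it as a superficial sample. If clearing fails, use 30 µm serial sections.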